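Ordinary qPCR is meant to show which cells express a gene. I've been reading that in one mouse line it finds a supposedly restricted transgene across several thymic cell types, possibly because it also counts RNA from the noncoding strand. An assay that accepts both useful and useless forms will overstate the useful one.

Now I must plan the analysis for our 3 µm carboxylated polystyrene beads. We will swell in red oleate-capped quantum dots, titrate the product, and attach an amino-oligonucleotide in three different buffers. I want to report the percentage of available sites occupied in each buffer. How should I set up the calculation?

My denominator could be as indiscriminate as that PCR. Titration counts couplable carboxyls along with, apparently, oleate groups that no amine reaches. Occupancy would come out too low, and I would blame the buffers. The dot-free value won't rescue me, because these dots collect on the surface, probably masking carboxyls. Real capacity can shrink to a third while the titrated figure grows.

The denominator must come from the loaded beads. I'll couple saturating N-APPA, a cleavable reporter, wash, release with 4 mM TCEP, and read the bead-free supernatant at 343 nm. With a 1 cm path, nmol/mg is 125 × blank-corrected absorbance × mL ÷ mg. I'll label that small-amine capacity, an upper limit for DNA.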